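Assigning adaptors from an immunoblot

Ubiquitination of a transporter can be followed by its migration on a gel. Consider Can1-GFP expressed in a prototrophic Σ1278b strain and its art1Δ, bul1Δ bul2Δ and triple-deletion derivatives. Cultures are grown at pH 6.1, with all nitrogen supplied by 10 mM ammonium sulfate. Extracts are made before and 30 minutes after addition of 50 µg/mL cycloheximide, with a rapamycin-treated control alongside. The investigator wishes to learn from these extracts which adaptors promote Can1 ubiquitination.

Deletion panels can give false negatives when cycloheximide is applied to proline-grown cells, in which Can1 appears to be internalised without any of these three adaptors, although the evidence is limited. The present cultures were raised solely on ammonium, so that concern does not apply, and no added Can1 substrate is present to favour Art1. The extracts can be interpreted in the standard way.

Load equal amounts, placing the untreated and treated samples of each strain side by side, and probe for GFP. Look above the main Can1-GFP band for slower-migrating ubiquitin conjugates. They are faint and may need a longer exposure. Check that the main band is comparably strong across lanes before calling them absent. Verify TORC1 stimulation by blotting for Npr1, whose mobility shift should be prevented by rapamycin.

An adaptor is implicated when its removal eliminates the induced conjugates. Bands that persist in art1Δ but disappear in bul1Δ bul2Δ and the triple deletion assign the response to Bul1/2. Report the assignment together with the growth medium.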